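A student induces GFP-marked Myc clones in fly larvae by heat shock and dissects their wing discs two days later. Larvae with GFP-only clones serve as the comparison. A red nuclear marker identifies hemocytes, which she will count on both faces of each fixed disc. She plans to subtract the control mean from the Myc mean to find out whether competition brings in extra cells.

Each count sums incidental hemocytes, which vary greatly and detach easily, and recruited hemocytes, which appear more firmly attached. Subtracting means cancels the average incidental load but leaves its variance. Gentle washing reduces that variance while largely sparing recruits, whereas violent washing removes the difference too. It follows that she wants intermediate washing, precisely because the genotypes retain cells unequally.

She should count both after zero to five slow-rotating 10-minute washes, expecting sparse, consistent controls and populated Myc discs around three or four. Laboratories disagree, so she must confirm this before applying that schedule to independent discs.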